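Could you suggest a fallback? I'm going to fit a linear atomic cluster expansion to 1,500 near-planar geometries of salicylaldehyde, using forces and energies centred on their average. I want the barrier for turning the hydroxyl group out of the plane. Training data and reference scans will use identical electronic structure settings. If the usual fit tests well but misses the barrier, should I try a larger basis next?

Mismatched calculations would be most people's first suspect, but your identical settings exclude that.

Look instead at what the fit is forbidden to change. Leave a contribution out of a model, and the remaining terms get distorted in covering for it. Brain imagers meet this when they omit a person's confidence from a regression: activity that tracks confidence is credited to the value of the chosen option.

Your baseline leaves out binding. Interactions in this model go to zero as atoms part, so centring says that dismantling the molecule costs nothing overall. The interactions then describe only small ripples about the average, probably without the deep well that would make energy climb outside the data. Your barrier could even become a downhill slope, and a larger basis would keep the same false baseline.

Change the reference first, since it affects rotations as well as bond breaking. Compute each element's lone atom in its ground spin state with your existing settings, and fix the one-body terms to those energies. Fit energies and forces together, with no centring or intercept. If your software subtracts the references, give it raw totals. Don't revert when test errors rise slightly. Judge the refit against a reference hydroxyl scan, which it should follow in shape, though it may overshoot the height.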